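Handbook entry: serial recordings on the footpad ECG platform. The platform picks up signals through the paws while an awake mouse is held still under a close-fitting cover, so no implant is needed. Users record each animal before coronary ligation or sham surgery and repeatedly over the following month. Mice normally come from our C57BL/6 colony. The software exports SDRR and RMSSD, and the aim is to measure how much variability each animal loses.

The detail that matters is that these are C57BL/6 mice held still. Restraint leaves their variability near its floor, whatever the electrodes, and using each mouse as its own control cannot reveal a fall that scarcely occurs.

1. **Obtain C57BL/6 × 129 F1 animals aged three to six months.** They begin about three to four times higher and can drop 60–80%. Both backgrounds finish at similar levels, so the starting value sets the signal.
2. **Record ten minutes from both backgrounds on this platform before booking surgery.** Experience elsewhere is inconsistent, so confirm a severalfold gap yourself.
3. **Repeat ten minutes after intraperitoneal atropine (0.5 mg/kg) with propranolol (1 mg/kg).** An autonomic gap should close. Falling RMSSD alone is insufficient, because that happens in either strain.
4. **Allow 2.5 males or two females per completed infarct series.** Only about half survive.
5. **Compare changes from baseline with those in shams on days 3, 7, 14 and 28.** Surgery and buprenorphine distort the first postoperative day.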